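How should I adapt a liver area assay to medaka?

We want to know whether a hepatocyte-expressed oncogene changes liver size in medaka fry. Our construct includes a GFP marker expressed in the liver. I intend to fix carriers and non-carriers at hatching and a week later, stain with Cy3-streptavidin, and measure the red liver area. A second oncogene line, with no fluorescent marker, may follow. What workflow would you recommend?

Photograph GFP along with Cy3, and confirm that the red area covers the organ before treating it as liver size.

Streptavidin detects endogenous biotin, making it sensitive to what hepatocytes hold. In zebrafish with hepatocyte UHRF1-EGFP, staining can disappear between days 5 and 7 although the liver is still visible in green and siblings still stain. If the leading explanation is right and those cells are losing specialised functions, another oncogene might do something similar in medaka. Should that happen, your plan would read lost staining as lost liver.

Here is how I would proceed.

1. Start from the zebrafish recipe, handling both genotypes together. Fix in 4% paraformaldehyde overnight at 4°C, wash in 0.1% PBST, step into 100% methanol and leave overnight at 4°C.
2. Rehydrate and block for 90 minutes at room temperature in 3% BSA in 0.1 M NaCl/PBST. Apply 1:500 Cy3-streptavidin in 0.1% PBST overnight at 4°C in darkness, then wash three times.
3. At both ages, collect red, green and either differential interference contrast or nuclear counterstain images. Use the non-carriers to establish that the stain works in your species.
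4. Tally unstained livers by genotype without discarding those fry.
5. Compare each fluorescent area with the anatomical one. Include GFP in this check, because if it misses altered tissue it will also undersize the liver.
6. Check the unmarked line against anatomy before spending months crossing in a reporter.

Keep Cy3 alone if it outlines whole livers in every group. If it falls short in carriers and GFP fits, use GFP for carriers and Cy3 for non-carriers, stating this in your methods, and use GFP throughout for comparisons among carriers. If neither fits, take anatomical outlines for all the fry.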